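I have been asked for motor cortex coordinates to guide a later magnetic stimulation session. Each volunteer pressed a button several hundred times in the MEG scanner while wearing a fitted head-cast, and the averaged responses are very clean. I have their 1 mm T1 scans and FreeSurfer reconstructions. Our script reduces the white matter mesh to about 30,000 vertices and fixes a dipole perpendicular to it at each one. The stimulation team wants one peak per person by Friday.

I should point each dipole from its white vertex to the matching pial vertex before reading off any peaks. Orientation determines the predicted field, so changing it can move a peak by around a centimetre, enough to matter for targeting.

My first instinct was to recover the normals from the full mesh, or average them over patches. But either would turn the dipoles only about 10°, and MEG needs roughly 15° to notice, even with clean data. Both also describe a single boundary that cortical columns need not cross at right angles. White-to-pial link vectors depart from the normals by about 25°, so that is where I can expect a better fit.

My plan is as follows.

1. I will confirm that the white and pial vertices correspond one to one.
2. I will decimate the white mesh by removing vertices, retain the same pial vertices, and copy the triangles. Reducing them separately would lose the pairing.
3. At each white position w, with pial partner p, I will set the orientation to (p − w)/‖p − w‖ and recompute the lead fields.
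4. With signs consistent, I will compare old and new directions using atan2(‖a × b‖, a · b). A mean under about 15° promises little.
5. To check that threshold, I will simulate patches at our signal-to-noise ratio and invert with rotations in 7° steps, finding where free energy falls 3 below the true model's.
6. I will invert each real recording both ways, subtract the original model's free energy, and count differences above 3 and below −3 separately. Random-effects family inference will give the group comparison.
7. I will send the better-supported model's peaks, noting how far each moved.

The evidence for this is limited, and a better fit does not prove the true column direction, so I will keep the comparison even if time is short.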